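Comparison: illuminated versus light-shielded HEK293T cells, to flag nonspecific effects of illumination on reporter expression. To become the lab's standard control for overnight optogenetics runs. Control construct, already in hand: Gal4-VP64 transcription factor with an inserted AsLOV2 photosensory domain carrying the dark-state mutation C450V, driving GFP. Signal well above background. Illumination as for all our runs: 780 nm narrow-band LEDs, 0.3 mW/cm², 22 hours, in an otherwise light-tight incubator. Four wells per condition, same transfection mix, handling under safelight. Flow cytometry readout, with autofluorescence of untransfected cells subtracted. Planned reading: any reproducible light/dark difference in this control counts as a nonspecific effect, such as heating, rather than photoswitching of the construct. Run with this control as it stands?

Your reading holds only if the construct itself cannot respond to the light, so that is the first thing to test. C450V removes the cysteine that forms the flavin adduct, but it leaves the flavin in place. Cysteine-free LOV domains can still be photoreduced and signal, so under blue light the mutation alone would not guarantee an inert control, though results on whether C450V still switches differ between labs.

Your LEDs are at 780 nm, however. Oxidized flavin absorbs very little beyond about 500 nm, and even the neutral semiquinone's absorption has faded by about 700 nm. A narrow-band source should put negligible light in either range, and 0.3 mW/cm² is many orders of magnitude too weak for two-photon excitation. Twenty-two hours adds up to about 24 J/cm², but that dose cannot drive photoswitching without absorption. The light-tight incubator and safelight handling take care of stray excitation.

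Could the readout behave differently between the two conditions? GFP does not absorb at 780 nm either, so direct bleaching or photoconversion should not distort the illuminated wells. A light-induced shift in autofluorescence would be small against a signal well above background, and that signal also shows the construct is active enough to reveal a loss of expression. The shared transfection mix removes differences in DNA preparation, and requiring reproducibility guards against well-to-well noise.

The remaining routes include warming by the LEDs, temperature differences caused by the shielding, and effects on the cells' own physiology. Warming might even alter the stability of the LOV insert, but that would still be a thermal effect. These are all things the control is meant to flag.

Run it as it stands. For your 780 nm protocol, a reproducible light/dark difference can reasonably be read as nonspecific.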